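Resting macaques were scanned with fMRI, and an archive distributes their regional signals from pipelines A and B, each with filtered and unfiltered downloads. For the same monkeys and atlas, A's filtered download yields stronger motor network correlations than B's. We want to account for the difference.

Write connectivity, arctanh(r), as z = u + sf. Here u is the pipeline's unfiltered value, f is filtering's effect, and s is 1 if filtering actually ran and 0 otherwise. Assuming similar f, the gap is

Δz = Δu + (sA − sB)f.

Ranking documented differences assumes the last term vanishes. Labels cannot guarantee that: ABIDE's "filtered" NIAK data have s = 0, while its other three pipelines have s = 1.

Therefore, subtract each pipeline's downloads to detect duplicates, and read s from spectral attenuation above the upper cutoff. Then compare verified unfiltered signals. The surviving gap is Δu, and the change estimates the mismatch's contribution.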